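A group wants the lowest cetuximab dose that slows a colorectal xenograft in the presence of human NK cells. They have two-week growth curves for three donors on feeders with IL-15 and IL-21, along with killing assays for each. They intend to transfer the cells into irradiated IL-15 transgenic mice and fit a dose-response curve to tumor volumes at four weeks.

Start from how a point reaches that curve. A mouse contributes only if it stays on study and is informative only if it carries working NK cells.

Expansion produces both cell number and activation. Activation travels with the cells, however well they are rinsed. In irradiated hosts it is associated with IFN-γ release and weight loss within 48 hours, drastic for certain donors. Direct transfer can therefore remove animals by donor and make the treatment look toxic.

It follows that activation must subside before injection, which takes time without stimulation. Since the recipient makes human IL-15, the cells need only survive that short gap. This reasoning does not extend to hosts without human cytokine support.

Hence, wash the cells two to four days early and culture them at about 10⁶ per mL in RPMI with 10% serum and no cytokines. CD69 should decline while CD16, which binds cetuximab, remains.

The supporting evidence is slim, and IFN-γ may be only a marker. Confirm stable weight and three-week persistence for each donor, then titrate the antibody alongside untreated, NK-only and antibody-only controls.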